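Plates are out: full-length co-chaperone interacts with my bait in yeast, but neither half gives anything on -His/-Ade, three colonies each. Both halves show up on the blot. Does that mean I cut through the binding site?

Possibly, but three colonies can miss a real interaction, since sometimes only a minority respond. The halves could also be misfolded despite being expressed, or each could hold part of a contact too weak to score alone.

1. Patch 50 to 100 separate colonies each of the halves, full length and empty-vector controls on -His/-Ade, and compare the fractions that grow. Also try -His alone with 0, 1 and 3 mM 3-AT, since -Ade can hide weak binding.
2. If both stay negative, check your cut against the AlphaFold model, then test a central fragment spanning it, plus the N-terminal and C-terminal two-thirds, ending each in a linker. A positive central fragment supports a site or domain at the cut.
3. If only full length works, trim inward from each end, one domain at a time. Needing both ends suggests separate contacts or a requirement for dimerisation, which is common in co-chaperones.

Confirm the smallest positive fragment by pull-down.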